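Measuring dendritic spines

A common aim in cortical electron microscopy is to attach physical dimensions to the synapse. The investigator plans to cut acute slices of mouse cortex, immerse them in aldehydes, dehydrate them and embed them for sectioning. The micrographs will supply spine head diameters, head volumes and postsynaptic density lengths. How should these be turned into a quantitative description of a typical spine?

Accurate tracing is not sufficient, because head size depends on preparation. Chemically fixed, dehydrated heads have about four-fifths the width of high-pressure frozen ones, whereas postsynaptic densities are indistinguishable in length. Raw head volumes may consequently be little over half their frozen equivalents, yet enlarging the entire spine would exaggerate its density.

The difference is known in layer 2/3 somatosensory slices from three-week-old mice, immersed in ice-cold 4% paraformaldehyde and 0.5% glutaraldehyde. It is not established for perfused adults, other regions, other fixatives or spine necks. Whether fixed heads have shrunk or frozen heads have swollen remains open.

The working rule is to perform the analysis in duplicate. One version uses the measurements as taken. The other multiplies head length and diameter by 1.22 and, assuming equal scaling in every direction, head volume by 1.81, with densities untouched. When both support the same conclusion, report the raw measurements. When they do not, remember that laboratories obtain differing results: compare fixed and frozen tissue from several of your own animals, and present the outcome with and without your own factors.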